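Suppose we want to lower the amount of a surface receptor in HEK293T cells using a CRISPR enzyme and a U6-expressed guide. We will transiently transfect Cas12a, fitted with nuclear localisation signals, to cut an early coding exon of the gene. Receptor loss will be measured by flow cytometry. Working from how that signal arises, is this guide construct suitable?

Receptor loss follows gene disruption, which requires guide-loaded enzyme to reach the target. The guide must therefore be available where that target lies.

For Cas13 acting on cytosolic mRNA, U6 is a limiting source of guide, and a modified U1 cassette performs better. Here, however, Cas12a cuts chromosomal DNA. That happens in the nucleus, where U6 supplies effective guides, so every component is already in the right place.

It follows that the construct is suitable. Use U6, and score receptor-negative cells against a non-targeting control.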